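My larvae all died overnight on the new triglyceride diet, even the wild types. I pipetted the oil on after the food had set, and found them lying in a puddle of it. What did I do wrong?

They almost certainly suffocated. Oil pipetted onto set food stays on top, where it coats the larvae and blocks their spiracles, whatever their genotype. It needs to be emulsified into the food before it sets.

1. Cool freshly cooked food to about 60°C and add the oil. Start with 1%, 2.5% and 5% by volume to find what they tolerate.
2. Blend for 30 to 60 seconds, then pour small batches and cool them quickly so the oil can't rise. If it separates, add about 0.5% lecithin, including in the control food.
3. Once it has set, leave it at rearing temperature overnight, then tilt it and touch the surface with tissue. Remake it with less oil if you see droplets or a wet film.
4. Try about 20 wild-type larvae per dose for 48 hours, alongside plain food, before risking mutants. Scratch the surface to help them burrow, and add a strip of filter paper to soak up stray oil.

If they still die on food with no free oil, suspect the fat itself, particularly if it is a medium-chain triglyceride, since the fatty acids released can be toxic. Use a fresh bottle, drop to 0.1% to 0.5%, and compare with the same amount of olive oil to separate toxicity from greasiness.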